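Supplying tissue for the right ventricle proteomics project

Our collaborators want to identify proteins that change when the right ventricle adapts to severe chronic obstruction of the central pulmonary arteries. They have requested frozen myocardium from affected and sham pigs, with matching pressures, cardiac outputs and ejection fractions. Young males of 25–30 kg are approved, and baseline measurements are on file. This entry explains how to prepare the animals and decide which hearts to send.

The protein comparison depends on achieving the intended load. Clot dissolves, and beads, even with short silk, tend to produce mild peripheral disease. Those hearts would answer a different question.

1. **Use only long silk.** Prepare thirty sterile size 0 strands of 15 cm for every session. These form enduring main and lobar plugs, probably through entanglement, without drugs that might themselves alter the myocardium.
2. **Standardize anesthesia.** Room air and normocapnia prevent shifts in vascular tone from disguising the load. Give shams matching procedures with saline alone.
3. **Record while injecting.** Replace the valve of a long 6 Fr pulmonary artery sheath with a Y-connector to accommodate a thin pressure catheter.
4. **Deliver strands singly.** Expel each forcefully from a saline-filled 10 mL syringe. The response determines the number, usually 15–30.
5. **Build the load over three weekly visits.** Treat left, right and left again. Leave the right cranial lobe branch open to accept displaced flow.
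6. **Observe the limits.** Halt when mean pulmonary artery pressure (mPAP) exceeds 40 mmHg at the first visit, 45 at the second or 50 at the third. Falling output, mean systemic pressure below 60 mmHg or complete occlusion overrides these targets. Allow provisionally for losing a fifth to a quarter of embolized animals.
7. **Qualify each heart four weeks later.** Expect mPAP near 50 mmHg, output about a third below shams and right ventricular ejection fraction around 35%. Because wedge readings may mislead, calculate resistance as (mPAP − left ventricular end-diastolic pressure) / cardiac output, anticipating roughly 10 Wood units. These expectations rest on sparse evidence, so confirm them locally.
8. **Verify the obstruction.** Document plugs by angiography and necropsy, particularly when pressure is low.
9. **Freeze promptly and label accurately.** The tissue represents compensated overload, with neither fibrosis nor overt failure expected. Tell the analysts that silk causes inflammation and imperfectly mimics organized thrombus.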